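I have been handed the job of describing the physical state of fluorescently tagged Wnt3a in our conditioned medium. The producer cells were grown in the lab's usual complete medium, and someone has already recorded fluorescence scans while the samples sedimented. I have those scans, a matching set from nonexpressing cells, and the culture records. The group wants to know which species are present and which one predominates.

These data arise as secreted Wnt3a either pairs with afamin from the serum or ends up in larger assemblies, each sedimenting at its own rate. The profile therefore depends on the condition of the serum, and I cannot assume that the carrier complex dominates just because serum was present.

My first task is to search the records for a 56 °C inactivation step. If there was one, I expect a diminished afamin peak near 7.0 S, with most Wnt3a at about 9.6 S and beyond. The size of that effect is uncertain for our lot, so I would condition fresh media with unheated serum, heated serum, and heated serum plus purified afamin. Recovery in the third would point to carrier damage.

I will avoid detergent and concentration, fit c(s) distributions, correct to water at 20 °C, and treat the shared 4.2 S peak as background. I must compare areas, since broad, low peaks hold roughly half the signal even with healthy afamin. I won't call those dead aggregates, as they appear to signal and can be dispersed by Wnt-binding proteins.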